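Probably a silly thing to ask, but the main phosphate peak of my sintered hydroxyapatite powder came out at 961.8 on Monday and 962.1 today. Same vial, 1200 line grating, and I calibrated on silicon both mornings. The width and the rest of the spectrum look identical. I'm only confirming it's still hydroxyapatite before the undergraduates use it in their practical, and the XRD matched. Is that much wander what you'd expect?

Yes, that's normal. A shift of 0.3 cm⁻¹ between days is well within what you'd expect with a 1200 line grating, where one detector pixel typically covers around 1 cm⁻¹ or more. Small changes in room temperature or in the silicon calibration easily account for it.

Both readings are right where hydroxyapatite should be, at about 962 cm⁻¹. With the spectrum otherwise unchanged and the XRD matching, go ahead and give it to the undergraduates. If they're measuring it themselves, put 962 ± 2 cm⁻¹ on the handout so they know some variation is expected.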